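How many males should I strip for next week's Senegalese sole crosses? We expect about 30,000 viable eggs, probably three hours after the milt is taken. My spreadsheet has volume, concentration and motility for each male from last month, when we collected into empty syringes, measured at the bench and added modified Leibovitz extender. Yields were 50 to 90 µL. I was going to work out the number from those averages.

Figures like yours come from milt that left the fish mixed with urine and then waited several minutes for extender. In sole, that urine is nearly impossible to avoid, and it seems to trigger the sperm through changes in osmolality and pH. Your averages therefore include handling losses, and repeating the routine would also make samples keep less well. Collect directly into extender and decide the number from fresh counts.

Before netting each male, fill a 1 mL syringe with 200 µL of extender, four times your lowest yield. Leave no air at the tip and record the reading. Gently massage the testes several times, then work along the ducts to the pore. Take each drop into the extender the moment it emerges and mix gently. Accept drops containing urine, since they hold usable sperm. Keep the earliest portion too, as there are hints that it swims best.

Only then subtract 200 µL from the total to find the yield, confirming very small amounts by pipette in a microtube. Bring the extender up to four times the yield, so that 70 µL of milt receives another 80 µL. Where there is already too much, record total volume over milt volume as the dilution factor. Keep tubes over ice and then at 4°C.

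Test at collection and again when the eggs arrive, since quality declines within hours regardless. Make three activations of 1 µL in about 20 µL of seawater, reading each at 30 seconds. Note the proportion of tubes still motile and their motility, and discard nearly motionless ones.

Each tube supplies its diluted volume times its concentration times its motile fraction. At roughly 1,600 motile sperm per viable egg, you need enough males to supply 48 million at fertilisation. That ratio is tentative and applies to fresh gametes, so collect a surplus and check fertilisation in an egg subsample.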